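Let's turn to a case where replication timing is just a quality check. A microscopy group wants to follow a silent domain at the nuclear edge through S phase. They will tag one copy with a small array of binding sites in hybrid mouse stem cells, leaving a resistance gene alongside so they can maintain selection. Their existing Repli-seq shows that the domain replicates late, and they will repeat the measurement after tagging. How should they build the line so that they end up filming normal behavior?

Most of you would worry about the array and take whatever marker was handy. But that marker probably runs on mouse PGK, which can make a silent domain replicate earlier. CAG can push it further still. You could spend a year filming a schedule that you created.

So choose human PGK, and read the sequence to be sure. Yes, I mean the human promoter in mouse cells. It provides drug resistance and leaves timing alone at most sites, provided the transcript is short. Give it a polyA signal and don't aim it into a long gene, because then it can advance timing as well.

These promoters have had little side-by-side testing, so check your own locus. Profile the tagged line, a marker-only line and the parent, with biological replicates. For every 50 kilobases, get each allele's log2 of early over late. Take tagged minus untagged, and subtract that same difference in the parent. You're hoping for zero, so confirm it with multi-fraction Repli-seq, and look for readthrough in allele-resolved nascent RNA. If the marker shifts things, remove or rebuild it.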